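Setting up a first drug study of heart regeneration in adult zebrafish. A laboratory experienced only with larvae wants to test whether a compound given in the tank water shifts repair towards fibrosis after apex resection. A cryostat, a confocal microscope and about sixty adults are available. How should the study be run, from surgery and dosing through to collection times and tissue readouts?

I would compare compound with vehicle at 7 and 30 days after resection, making residual scar at 30 days the primary endpoint. Allow twelve fish for surgical practice, eight for a tolerability pilot and twenty per arm, aiming for six early and twelve late hearts after losses. Match age, size and sex, and arrange adult procedure approval and hands-on training.

Pilot two concentrations for a week, including recovered practice fish, because larval doses transfer poorly. For surgery, anaesthetise in buffered tricaine at about 160 mg/L, place the fish belly up in a wet sponge, open the pericardium and remove about 20% of the ventricle. Let it clot, return the fish to system water and pipette water over the gills. No sutures are needed.

Randomise and start dosing the next day to spare the initial clot. Use at least three static tanks per arm at 28°C, with no more than five fish per litre and matched DMSO, ideally below 0.1%. Feed before renewing the solution daily, and monitor ammonia.

Fix hearts overnight in 4% paraformaldehyde at 4°C, cryoprotect in 30% sucrose and cut 10 µm longitudinal sections across replicate slides. Stain one series with acid fuchsin orange G (AFOG), which shows collagen blue and fibrin red. Measure each relative to ventricular area throughout the wound, and score wall closure with MF20 staining. Work blind, calculate one value per heart and account for tank in the analysis. Controls should have largely rebuilt the wall by 30 days.

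At seven days, use the confocal for Mef2/PCNA to measure cardiomyocyte proliferation, and postnb and col1a1a in situs for fibroblast activation, paired with tcf21 because endocardium also expresses collagen. Avoid relying on α-SMA, which can miss activated fibroblasts after resection and can rise in other cells when a drug blocks regeneration.

If scar persists, follow up at 60 days to distinguish fibrosis from delayed repair. Cryoinjury is the better follow-up for testing scar clearance, since it deposits much more collagen.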